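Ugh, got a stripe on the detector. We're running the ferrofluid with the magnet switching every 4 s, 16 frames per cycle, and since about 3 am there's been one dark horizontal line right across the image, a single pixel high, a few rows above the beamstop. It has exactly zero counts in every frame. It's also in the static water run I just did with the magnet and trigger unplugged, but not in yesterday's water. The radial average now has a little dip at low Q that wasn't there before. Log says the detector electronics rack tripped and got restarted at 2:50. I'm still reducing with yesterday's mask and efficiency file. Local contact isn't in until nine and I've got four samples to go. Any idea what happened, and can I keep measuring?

Most likely one tube or readout channel didn't come back after the 2:50 restart. Yes, keep measuring, since one missing row costs very little. The dip comes from averaging in its zeros.

1. Add the row to a copy of your mask for all runs since 2:50.
2. Reduce today's water again and compare it with yesterday's. If the dip disappears and they agree, keep yesterday's efficiency file. If neighbouring rows look off, mask those too.
3. Reconnect the magnet and trigger, and check that all 16 frames fill before starting the next sample.

Use the same mask for samples and backgrounds, especially in sector averages. Leave the rack alone and send your local contact the run numbers, but ring the on-call number if more rows die or it trips again.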